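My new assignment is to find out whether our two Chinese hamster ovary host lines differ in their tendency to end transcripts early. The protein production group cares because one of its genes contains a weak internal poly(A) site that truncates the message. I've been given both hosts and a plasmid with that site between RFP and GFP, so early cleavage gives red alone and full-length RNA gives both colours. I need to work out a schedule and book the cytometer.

The routine would be to transfect both hosts and read them two days later, but a transient reporter can blur real differences in poly(A)-site choice. I might call the hosts interchangeable when their chromosomal genes behave differently. Seeing the ratio drop with a cleavage inhibitor wouldn't rule that out, and I can't assume that equalising brightness would help.

So I'll budget for piggyBac integration. I need inducible versions of the reporter and a control without the internal site, along with rtTA, a selection marker and transposase. I'll make three separate pools of each in both hosts and select for a fortnight. Once an unselected, no-transposase culture stops lighting up with doxycycline, I can induce the pools and read them around 48 hours later. For red cells, I'll calculate median log2(RFP/GFP) and subtract the host's control. The higher-scoring host cleaves early more often.

The basis for this is small, and I don't know how well it carries over to hamster cells. I'll check whether RT-qPCR of short and long isoforms from several native genes points the same way.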